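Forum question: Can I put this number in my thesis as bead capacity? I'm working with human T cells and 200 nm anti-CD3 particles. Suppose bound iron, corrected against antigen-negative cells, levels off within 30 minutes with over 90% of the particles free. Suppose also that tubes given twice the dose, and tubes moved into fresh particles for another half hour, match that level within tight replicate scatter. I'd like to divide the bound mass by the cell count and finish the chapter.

Best answer: A true capacity stays put when you offer the cells more beads, whereas a plateau that moves with dose is not capacity. With some nanobeads on antigen-rich cells, the first plateau does move. It can sit at half the attainable load or less, even though the curve looks finished and nearly all the beads are free. In that case you have to keep adding beads in rounds until the signal stops climbing.

Your flat curve and leftover particles would therefore prove little by themselves. What settles it is your other tubes. Doubling the dose adds nothing, and fresh particles with more time add nothing either. Those are the two conditions for accepting a first plateau, and your replicates are tight enough to have shown a meaningful gain. You have also corrected for background binding and pelleted aggregates with the negative cells.

There is no reason to run more rounds. Divide the corrected bound mass by the number of cells assayed, state the incubation conditions and both comparisons, and report it as the capacity for these particles.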